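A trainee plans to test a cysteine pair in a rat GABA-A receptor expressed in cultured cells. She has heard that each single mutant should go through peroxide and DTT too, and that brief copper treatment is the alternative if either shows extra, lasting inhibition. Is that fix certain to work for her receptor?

**Why test the singles?** In the sodium channel ENaC in oocytes, a lone engineered cysteine can cause extra peroxide inhibition that resists DTT. Exceeding wild type's loss therefore does not establish linking.

**Is copper guaranteed?** No. It largely avoids the problem at an affected ENaC pair, but her receptor's responses need testing.

**What should she do?** Run wild type, both singles and the double through peroxide and DTT. If either single shows extra, DTT-resistant loss, try all four afresh with 1 µM copper sulfate for 40 seconds. Accept effects that require both cysteines, outlast washout and reverse with DTT.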